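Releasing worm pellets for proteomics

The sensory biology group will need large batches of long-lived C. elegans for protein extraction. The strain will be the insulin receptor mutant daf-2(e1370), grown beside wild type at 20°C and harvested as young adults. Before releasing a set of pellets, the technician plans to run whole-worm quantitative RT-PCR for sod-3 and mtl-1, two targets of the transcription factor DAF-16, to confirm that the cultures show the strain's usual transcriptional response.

Use the two reporters as planned. They give a misleading impression in the sensory mutant daf-10(m79), where they do not rise in whole young adults at 20°C although most of the lifespan extension requires DAF-16. These pellets are daf-2, in which both genes are induced through DAF-16 and serve well as markers.

1. Grow at least three independent cultures of each strain on the same bacterial food. Separate cultures capture biological variation, which repeated wells cannot.

2. Harvest by developmental stage. The daf-2 worms develop more slowly, so collecting both strains at the same hour would mix an age difference into the comparison.

3. Wash off the bacteria promptly and freeze a small aliquot alongside each main pellet. The aliquot then represents the material that will go to proteomics.

4. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Include the usual controls without template and without reverse transcriptase, which reveal contamination and genomic DNA.

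5. Amplify sod-3, mtl-1 and several stable reference genes. Using several references keeps a fluctuation in any one of them from dominating the result.

6. Subtract the mean reference cycle threshold from each target's threshold to get ΔCt. Subtract the wild-type mean ΔCt from the mutant's to get ΔΔCt. For primers that double their product each cycle, the fold change is 2^(−ΔΔCt). Do the statistics on ΔCt, because fold changes are skewed.

7. Look for clear induction of both genes. Its absence in this strain points to a problem with the assay, the culture or the stock, which should be corrected before the material is used.

8. When both genes are induced, record the values on the batch sheet and release the pellets.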